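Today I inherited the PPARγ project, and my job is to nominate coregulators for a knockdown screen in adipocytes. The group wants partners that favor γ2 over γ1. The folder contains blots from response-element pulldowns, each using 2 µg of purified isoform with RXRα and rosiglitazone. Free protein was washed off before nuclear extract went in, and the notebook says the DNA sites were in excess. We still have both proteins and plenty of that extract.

A quick ranking of these blots could label a partner as favoring γ2 simply because γ1 was overloaded. Coactivator capture can climb and then drop as factor increases, and neither excess sites nor the early wash rules that out. Even if the isoforms bind DNA identically, their best inputs could differ severalfold. One dose cannot tell me where either sits on its curve.

I don't know that PPARγ behaves this way, since support for the effect is slim. Receptor shed into the extract might compete for coactivators, but that is conjecture. I can measure the curves without settling the mechanism.

First I will lock down the DNA, extract, volume, incubation and washes, keeping agonist present and supplying RXRα the same way for both isoforms. MED1 will be my benchmark because it is an established partner of both and is not a screen candidate.

Then comes the essential work. Each isoform goes through the whole assay at doubling inputs from about 0.06 to 4 µg, beside a control lacking PPARγ. I will probe for MED1, for CBP as a second coactivator, and for retained PPARγ through its shared C terminus. A protein that binds the DNA beads regardless of receptor will control for loading.

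For each isoform I will keep the smallest input giving close to maximal MED1 above the control, provided CBP also comes down well. If the highest or lowest dose is best, I will widen the range. Unequal amounts are fine.

Next I need three independent pulldowns at those inputs, with the isoforms side by side on one gel. I will tabulate absolute recovery and (candidate signal − no-PPARγ signal) / PPARγ left after the last wash, without treating either as affinity. Any occupancy-matched comparison must leave neither isoform beyond its peak.

Candidates make my shortlist if their preference survives neighboring doses and chromatin immunoprecipitation in cells. A new extract or template will mean titrating again.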